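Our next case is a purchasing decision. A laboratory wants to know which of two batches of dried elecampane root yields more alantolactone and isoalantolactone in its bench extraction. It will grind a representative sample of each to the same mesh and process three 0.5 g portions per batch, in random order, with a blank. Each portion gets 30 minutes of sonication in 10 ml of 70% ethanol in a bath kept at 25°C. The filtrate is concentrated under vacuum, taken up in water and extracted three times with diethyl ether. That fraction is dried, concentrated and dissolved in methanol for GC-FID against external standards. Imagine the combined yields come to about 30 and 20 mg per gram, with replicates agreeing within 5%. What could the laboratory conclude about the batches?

Let's ask what this kind of procedure needs from its material. Ultrasonic extraction suits dry plant powders with accessible, soluble constituents, while ether partition and GC need neutral, lipophilic compounds that vaporise intact. Ground elecampane and its two lactones meet those needs. We are recovering 15 and 10 mg per portion, or 1.5 and 1 mg/ml in the original ethanol, so we are asking little of the solvent.

We might wonder about bath temperature. Could 25°C leave lactones in the root, or could sonication warm and degrade them? Some may remain unextracted, but both batches share the same mesh, solvent, time and temperature. To create this gap from equivalent roots, we would need one batch consistently to lose a third of its yield relative to the other. A drift of a few degrees is very unlikely to do that, and these compounds survive steam distillation, so half an hour near room temperature is mild. Random order and agreement within 5% further argue against bath variation as the cause.

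We could also ask whether the roots release their lactones differently, perhaps because their inulin contents differ. Inulin largely stays behind in cool 70% ethanol and does not follow the lactones into ether, so it should interfere little. In any case, the laboratory is asking what its own extraction yields, and any real difference in extractability belongs in that answer.

We can conclude that the first batch yields about 10 mg more combined lactones per gram, or about 50% more, under this procedure. That gap is far larger than the replicate spread of roughly 1 to 1.5 mg/g. The figures describe recovered yield, which is what this purchase depends on. Other things being equal, the laboratory should choose the 30 mg/g batch, which is cheaper per milligram recovered as long as its price per gram is less than about 1.5 times the other's.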